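Certain immune cells from mouse tumours carry proton currents so tiny that leakage around the recording electrode distorts them. Standard requirements for the current's size, and for the voltage at which it changes direction, would probably reject many valid recordings. An entrance test designed around robust examples can exclude real ones, and other evidence is needed to recognise them.

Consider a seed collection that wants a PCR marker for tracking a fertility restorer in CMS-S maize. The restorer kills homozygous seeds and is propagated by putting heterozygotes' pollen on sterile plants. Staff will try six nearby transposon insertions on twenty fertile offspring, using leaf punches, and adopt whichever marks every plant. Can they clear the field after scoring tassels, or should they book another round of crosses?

The schedule depends on a test that permits no exceptions, and such tests fail good candidates whenever real cases vary. Here a sound marker is the valid recording, and perfect agreement with fertility is the entrance requirement. The electrophysiologist can correct for leak, but no correction will help the maize staff, because their awkward result can be accurate.

In this maize, only pollen carrying a restorer can fertilise, and fresh mutations in many genes can supply one. A fertile offspring may therefore owe nothing to the restorer being tracked. The frequency is uncertain, but at an illustrative 6%, even a marker inside the right gene would fail about seven times in ten.

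They should book the crosses. From the start, they should retain markers found in at least seventeen of twenty plants, and genotype before flowering so that exceptions can be retested and crossed with CMS-S heterozygotes carrying the original restorer. Ears with about half defective kernels reveal the same gene and count against the marker. Normal ears point to a new restorer, and that plant should be removed from the marker's score.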